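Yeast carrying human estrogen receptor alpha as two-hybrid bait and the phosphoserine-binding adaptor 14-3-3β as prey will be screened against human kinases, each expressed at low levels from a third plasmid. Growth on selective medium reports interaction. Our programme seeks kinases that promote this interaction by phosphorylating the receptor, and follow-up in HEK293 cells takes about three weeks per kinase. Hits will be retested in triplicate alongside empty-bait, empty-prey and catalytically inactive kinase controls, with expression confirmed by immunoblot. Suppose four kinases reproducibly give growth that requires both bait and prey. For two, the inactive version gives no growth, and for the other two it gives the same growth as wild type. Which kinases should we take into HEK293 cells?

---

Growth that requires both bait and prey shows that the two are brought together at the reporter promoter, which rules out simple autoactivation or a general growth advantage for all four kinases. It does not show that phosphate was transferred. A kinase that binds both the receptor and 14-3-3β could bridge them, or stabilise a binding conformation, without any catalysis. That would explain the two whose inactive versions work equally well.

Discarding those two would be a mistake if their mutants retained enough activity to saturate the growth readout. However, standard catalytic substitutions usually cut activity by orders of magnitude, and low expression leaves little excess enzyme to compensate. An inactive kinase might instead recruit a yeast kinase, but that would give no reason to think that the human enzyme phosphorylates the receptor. But suppose the mutants are completely dead and really do bridge. Does that tell us what the active versions do to the receptor? It shows only that catalysis is unnecessary for growth. Once bridging supplies enough reporter product to survive selection, extra binding caused by phosphorylation may change nothing on the plate. Since 14-3-3 proteins bind many kinases, bridging is plausible here, and a kinase held beside the receptor is well placed to phosphorylate it. A pure scaffold and a kinase that does both could therefore look identical.

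The other pair is also unproven, because the phosphate they need to transfer might go onto themselves or another protein.

Take all four into HEK293 cells, starting with the two that need activity in yeast. Compare active kinase, inactive kinase and empty vector at similar expression, and advance those whose active form raises both receptor phosphorylation and 14-3-3β binding. Which will pass is uncertain, but the extra six weeks are justified because growth cannot exclude either pair.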